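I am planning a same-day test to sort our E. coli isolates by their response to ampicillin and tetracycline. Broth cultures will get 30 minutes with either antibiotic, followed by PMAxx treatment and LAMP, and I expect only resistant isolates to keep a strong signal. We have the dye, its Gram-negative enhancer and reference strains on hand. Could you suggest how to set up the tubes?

Most people would add enhancer to every tube, since E. coli is Gram-negative. After ampicillin, however, that makes resistant cells look susceptible. Dropping it everywhere fails too, because tetracycline-susceptible cells then look resistant.

Prepare two treatments: 25 µM PMAxx alone after ampicillin, and 25 µM PMAxx with 1× enhancer after tetracycline. Live and heat-killed controls never meet the antibiotic and miss both errors, so also expose known resistant and susceptible strains to each drug in every run. When all controls read correctly, report your calls as presumptive.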